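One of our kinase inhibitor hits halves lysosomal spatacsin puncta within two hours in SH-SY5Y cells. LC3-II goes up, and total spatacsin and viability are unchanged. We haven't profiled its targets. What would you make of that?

My first suspect is mTOR inhibition, which raises LC3-II and, unlike starvation, can displace spatacsin, possibly by trapping mTORC1 on lysosomes. Next is VPS34 inhibition, since spatacsin recruitment needs PI3P binding by its partner spastizin. Raised LC3-II could then reflect impaired clearance, although VPS34 inhibition often lowers it.

1. Blot phospho-S6K and phospho-4EBP1, and stain mTOR. Lost phosphorylation with mTOR still on lysosomes would fit. Compare puncta after 250 nM Torin1 to check that SH-SY5Y cells respond this way.
2. Check PI3P with a 2xFYVE reporter, using 1 µM SAR405 as a positive control. Dispersal would support VPS34. A dual PI3K/mTOR-type inhibitor could hit both kinases. If neither is affected, consider altered Rag signalling and test whether starvation restores puncta.
3. Measure LC3-II with and without 100 nM bafilomycin, and check LysoTracker and LAMP1, because many kinase inhibitors accumulate in lysosomes and disrupt them.

I'd get a kinase profile that includes lipid kinases before claiming a new spatacsin regulator.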